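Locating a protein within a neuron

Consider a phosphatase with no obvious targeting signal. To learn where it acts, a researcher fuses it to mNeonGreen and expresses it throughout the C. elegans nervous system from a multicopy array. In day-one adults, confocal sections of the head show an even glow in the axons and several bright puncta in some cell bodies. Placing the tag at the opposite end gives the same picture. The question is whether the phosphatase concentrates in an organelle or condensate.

A fusion's pattern reflects both its partners. Although mNeonGreen is monomeric in vitro, it can form largely immobile foci on its own in neuronal cell bodies. These are conspicuous when it is overexpressed and fainter, but still present, at single copy. Neither relocating the tag nor reducing its dose removes this explanation. Validation rests chiefly on removing the partner and changing the fluorophore.

First, express the tag alone under the same promoter, at a matching level, in the same neurons and at the same age. Measure the size and frequency of foci without saturating the detector.

Second, remake the fusion with monomeric EYFP, which remains diffuse by itself even at high expression. Confirm the A206K substitution, since ordinary EYFP forms some foci. mCherry also aggregates and makes a poor cross-check. Match expression between fusions, preferably at single copy or the endogenous locus, so that tag and dose are not confounded.

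Third, photobleach puncta and diffuse regions in about ten animals per condition. Begin with a 200 ms full-power pulse and 45 seconds of recording, and adjust until the diffuse control bleaches and recovers clearly. After correcting for background and imaging losses, calculate:

Recovery = (final − postbleach)/(prebleach − postbleach).

Diffuse signal returns readily, whereas overexpressed mNeonGreen foci regain roughly a third. Low recovery suggests solid aggregates without excluding genuine stable structures.

Fourth, consider whether the tag has collected in lysosomes. Puncta visible with acid-sensitive EYFP are unlikely to be lysosomal, but a marker tests this more directly.

Trust puncta that persist with monomeric EYFP at near-native expression, are missing from the matching tag-only control and agree with a compartment marker or antibody. Until then, report possible tag aggregates. A diffuse image, for its part, cannot exclude misfolded, nonfluorescent aggregates.

Evidence for this artefact is narrow and does not cover endogenous fusions or other tissues. Some mNeonGreen puncta may well be real, and these controls show which to believe.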